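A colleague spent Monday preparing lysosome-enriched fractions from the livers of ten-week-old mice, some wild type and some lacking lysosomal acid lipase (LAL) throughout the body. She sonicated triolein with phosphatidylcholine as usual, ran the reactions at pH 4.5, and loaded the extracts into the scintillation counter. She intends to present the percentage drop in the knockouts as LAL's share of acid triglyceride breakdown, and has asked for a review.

That percentage could badly understate LAL's role. The enzyme needs negatively charged phospholipid to work fully, and her emulsion supplies none. Other acid lipases have no such requirement, so the knockout counts may be about as high as the controls.

She should rerun spare aliquots with 300 µM triolein, 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar) and 17 µM bis(monoacylglycero)phosphate. Her original emulsion belongs alongside it as an assay favouring the other enzymes. Complete masking has only limited support, and this pairing will show how much occurs in her samples.

Each emulsion needs tubes with vehicle, 20 µM Lalistat 2 and 20 µM orlistat. Subtracting the Lalistat rate from the vehicle rate estimates LAL, and the remainder should be reported in absolute units. Lalistat should leave knockouts nearly unchanged, while orlistat should remove most activity throughout.

If Monday's totals match, she should not infer that the same enzymes produced them. Compensation or differing fraction composition could contribute, so she should also check lysosomal enrichment in each genotype.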